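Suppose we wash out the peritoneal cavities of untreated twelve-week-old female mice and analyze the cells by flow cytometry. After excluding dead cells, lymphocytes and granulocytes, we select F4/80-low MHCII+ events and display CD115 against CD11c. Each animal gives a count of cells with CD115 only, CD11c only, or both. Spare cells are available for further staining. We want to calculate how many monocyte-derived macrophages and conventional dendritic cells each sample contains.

Monocytes supply the M cells bearing only CD115, and the dendritic lineage supplies the C cells bearing only CD11c. Both apparently supply the D double positives, so CD115 cannot determine their origin, and neither CD64 nor CD206 resolves them. Intracellular RELMα marks the monocyte-derived portion. Fix, permeabilize and measure the RELMα+ fraction p of D in each mouse. Then macrophages = M + pD, and dendritic cells = C + (1 − p)D. Using CD115 alone assumes p = 1, misplacing (1 − p)D cells. The supporting evidence is limited, and testing CCR2 or Flt3L dependence can check it.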